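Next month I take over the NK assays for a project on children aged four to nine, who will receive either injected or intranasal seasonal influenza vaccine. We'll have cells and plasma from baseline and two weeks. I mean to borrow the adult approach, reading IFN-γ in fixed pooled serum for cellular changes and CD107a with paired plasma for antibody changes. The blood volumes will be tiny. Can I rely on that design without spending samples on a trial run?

No, I can't. The cellular pattern isn't established in children, and even adult results differ between labs.

The design is still the first thing to try. In adults, pooled serum supports influenza-induced CD107a and CD25 before vaccination, and both stay nearly flat afterward in that serum. That is reason enough to avoid relying on those markers alone here. I'll pilot several children as follows.

1. I'll determine cytomegalovirus status, since the adult IFN-γ rise appears mainly in seronegative donors, and include both statuses and both vaccines.
2. I'll deplete part of one AB serum lot with protein G and confirm roughly 95% removal by anti-influenza ELISA.
3. I'll thaw each child's visits together and rest the cells for 4–6 hours without cytokines.
4. I'll culture 200,000 cells per well for 18 hours in 10% intact or depleted serum, with and without inactivated influenza. Anti-CD107a goes in at the start, and monensin and brefeldin A at 15 hours. Then I'll stain for NK markers, CD25 and IFN-γ.
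5. If responses are weak, I'll add 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only controls. Seropositive children also get antigen-free wells with 5 ng/ml IL-12 plus 50 ng/ml IL-18, which in adults can reveal enhancement that antigen largely misses.
6. I'll put each child's two plasmas on their baseline cells with split antigen for six hours and read CD107a. The vaccines stay separate, since I'd expect no rise after the spray in adults.

If depletion lowers CD107a and CD25 while sparing IFN-γ, I'll proceed. If IFN-γ shifts, I'll compare visits only within one medium, and if nothing falls, I'll repeat the ELISA. If the later plasma changes CD107a, that assay goes ahead too. Otherwise I'll vary timing and antigen form before calling it negative.

My first job is to reserve pilot vials from the children with the best cell yields.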